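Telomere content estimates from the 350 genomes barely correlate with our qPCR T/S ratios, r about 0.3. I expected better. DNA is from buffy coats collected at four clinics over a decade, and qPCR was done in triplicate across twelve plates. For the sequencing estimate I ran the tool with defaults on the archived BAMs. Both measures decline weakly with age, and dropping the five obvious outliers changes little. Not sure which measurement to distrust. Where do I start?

I'd suspect the qPCR first, particularly plate and DNA extraction effects. These methods often agree only moderately, though, so 0.3 could reflect noise in both.

Start by regressing each measure on age and sex, then plot the residuals by plate, clinic, collection year, extraction method and sequencing batch. Whichever measure shifts with its technical variables is the one to distrust. The likely causes, in order, are these:

1. The qPCR plates differ. Triplicates on one plate won't reveal this. If correlation with sequencing is better within plates, normalize to a shared calibrator or model plate as a random effect. Check that efficiencies are around 90 to 110% and replicate Cq standard deviations are below about 0.2.

2. DNA handling varied. Extraction method, storage and degradation all shift T/S, which would show up as clinic or year effects. Adjust for these, or re-extract a subset by one method.

3. The defaults don't suit your BAMs. TelSeq, for example, assumes 100 bp reads and requires seven repeats, so for 150 bp reads, set the length and raise the threshold to about 12. Also check that unmapped reads survived archiving, since many telomeric reads are among them. If they didn't, go back to the FASTQs.

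4. The libraries differ. PCR amplification and sequencing platform affect telomeric read recovery, so analyze those groups separately or adjust for batch.

If the plots don't settle it, repeat the qPCR on about 40 samples spanning the range, randomized across plates on two days, ideally using the DNA that was sequenced. Poor agreement between days implicates the qPCR. If it repeats well, use Southern blot restriction fragment lengths on 30 or so intact samples as the referee, allowing about 3 micrograms each.

You can also compare both measures against a telomere length polygenic score from your genomes. The signal will be weak with 350 people, but it's an independent check that costs no DNA.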